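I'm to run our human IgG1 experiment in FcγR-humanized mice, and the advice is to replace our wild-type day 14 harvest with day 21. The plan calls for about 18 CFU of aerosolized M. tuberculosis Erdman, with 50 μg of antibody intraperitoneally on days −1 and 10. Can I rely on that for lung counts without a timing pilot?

I can, because lung protection is measurable in these mice under exactly these conditions. Their untreated lung burden lags behind wild-type at two weeks and recovers by four, so the old date could squeeze my measuring range. The lag may differ in our colony, but I would need to measure it only if I wanted to keep day 14. Whether the strains are level by day 21 is unresolved, which won't affect a comparison made entirely among humanized mice. I'll skip the pilot, include humanized isotype controls, and harvest on day 21.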